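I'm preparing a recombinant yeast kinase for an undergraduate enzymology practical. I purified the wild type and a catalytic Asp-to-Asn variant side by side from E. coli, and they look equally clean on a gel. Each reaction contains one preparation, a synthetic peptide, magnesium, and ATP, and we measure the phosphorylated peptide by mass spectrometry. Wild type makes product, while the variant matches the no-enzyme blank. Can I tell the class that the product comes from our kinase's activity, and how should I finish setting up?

Yes, and your present variant is a suitable negative control.

A lone inactive mutant becomes misleading when it fails to restore a function that might depend on conformation or partner binding. In PKCα, for example, D463N is primed but has over 1,000-fold weaker ATP binding and altered cellular behavior, while inactive D463H acts more like wild type. That pattern is not seen uniformly across labs, so anyone attempting a rescue should check it by comparing substitutions and measuring ATP affinities.

Your readout is phosphate transfer itself, in a mixture of purified components. No binding or scaffolding function can make phosphopeptide without catalysis. Whether the variant also binds ATP poorly makes no difference to its job, which is to show that the purification contributes no appreciable background activity.

Go ahead with the ordinary setup. Run a time course to find the linear range, keeping peptide conversion below about 10%. Confirm that doubling the enzyme doubles the initial rate. Then give each group wild type, an equal amount of variant, and a blank, and have them calculate blank-subtracted product per minute per milligram of enzyme.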